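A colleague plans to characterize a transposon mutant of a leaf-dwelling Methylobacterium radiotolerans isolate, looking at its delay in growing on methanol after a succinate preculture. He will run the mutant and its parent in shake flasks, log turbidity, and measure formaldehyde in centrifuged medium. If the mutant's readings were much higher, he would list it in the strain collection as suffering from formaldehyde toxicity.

The plan will measure release, but the proposed description needs evidence from the cells. In the related M. extorquens PA1, a ΔttmR mutant moved from formate to methanol without lanthanides has severalfold excess external formaldehyde while its internal pool and viability remain normal. That mismatch isn't established in M. radiotolerans, so a small comparison should come first.

He should sample mutant and parent early and midway through the lag, with lanthanides and preculture history matched. Each time, he should plate for survivors, pellet 5 mL, and bead-beat the cells in a recorded buffer volume. Purpald assays of medium and cleared lysate then give both pools, the internal one being lysate concentration × buffer volume ÷ total cell volume. He should also check spike recovery and allow for medium left in the pellet.

If both pools are elevated and survival declines, he can list probable toxicity. If both are elevated but survival holds, he should list buildup only. If just the medium is high, he should leave toxicity off the record and follow both pools and viability through a full time course.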